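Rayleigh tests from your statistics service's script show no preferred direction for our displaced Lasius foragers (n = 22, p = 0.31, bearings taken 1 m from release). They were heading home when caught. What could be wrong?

My best bet is that the ants lack a usable homeward cue. Many Lasius, including L. niger, rely heavily on trails and familiar views, so they may just search on unfamiliar ground. Any path-integration run could be over before 1 m. Take bearings at 10, 20 and 50 cm, from existing video if possible. Early clustering that fades means your circle was too large.

Check the pooling too. If ants came from different trails or went to different release sites, express each bearing relative to her own predicted direction. Plot them against both the compass course she was following and the true nest direction. Confirm whether the script expects degrees or radians by feeding it a tight cluster of made-up bearings. Two opposite clusters also defeat a Rayleigh test, and call for doubling the angles.

If they scatter from the start, suspect handling or a hidden sky. Let each ant walk into a vial, carry her in the dark, and release her promptly on a clean, level board with the sun visible. Use ants with swollen gasters.

Next time, release some controls beside their own route. If these also scatter, work on handling. If only they orient, use shorter displacements within familiar surroundings. Aim for about 30 per group, with a V-test against a direction chosen beforehand, since 22 can miss weak orientation.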